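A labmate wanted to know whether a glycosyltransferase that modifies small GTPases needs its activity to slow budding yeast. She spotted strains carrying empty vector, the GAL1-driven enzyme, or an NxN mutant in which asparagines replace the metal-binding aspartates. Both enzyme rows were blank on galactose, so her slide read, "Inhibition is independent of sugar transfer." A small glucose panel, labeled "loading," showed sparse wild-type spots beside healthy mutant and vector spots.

Plates like these arise when GAL1 leaks enough potent enzyme to inhibit cells on glucose, while galactose supplies so much mutant that even slight activity could stop growth. Two blank rows therefore cannot justify her headline.

She should relabel glucose as low expression and score wild type against NxN there, with vector as the reference. If the gap holds in fresh, independent transformants at matched densities, and the mutant protein is made, it supports a requirement for catalysis. Residual activity is only an inference, which she can check by assaying the mutant in vitro.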